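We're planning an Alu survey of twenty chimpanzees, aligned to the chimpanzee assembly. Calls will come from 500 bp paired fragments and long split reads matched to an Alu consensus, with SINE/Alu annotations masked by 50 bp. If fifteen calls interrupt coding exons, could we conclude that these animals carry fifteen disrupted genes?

Differences from the human reference aren't a concern, since you're using the chimpanzee's own. I'd look instead at seeking rare events behind a mask that covers only the named target and its immediate edges. Relatives of the target and longer-range signals get through, and a few errors can dominate when true events are scarce.

Real coding insertions are very rare. In humans, Alu's ancestor 7SL RNA produces false ones, as can ordinary pairs reaching into nearby Alus. Chimpanzees probably behave likewise, so fifteen could be a serious overcount.

Before concluding anything, exclude every candidate within 200 bp of a 7SLRNA annotation, which is classed as srpRNA and missing from your mask. Remove pair-only calls within one library fragment length of reference Alus, but spare those with uniquely anchored long split reads. Check these borrowed widths by plotting call density against distance to each annotation, separately by evidence type, and test every remaining coding candidate by PCR.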